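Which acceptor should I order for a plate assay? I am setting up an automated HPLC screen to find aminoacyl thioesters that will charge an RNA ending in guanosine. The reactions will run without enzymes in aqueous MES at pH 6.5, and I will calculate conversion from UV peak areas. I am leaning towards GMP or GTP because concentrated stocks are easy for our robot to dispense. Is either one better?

Order unprotected guanosine. Both nucleotides react much less readily than RNA's terminal residue, so you risk false negatives with any detector. Their extra charge probably makes the diol less acidic. Nucleosides react about as well as phosphodiesters, with very little acylation at the 5′-OH.

Guanosine dissolves poorly, so aim for about 2 mM and confirm that it stays dissolved. Use 200 mM free-amine thioester in 0.5–1 M MES for at least a day. Not every lab sees the same pattern, so first compare guanosine, GMP and your RNA in duplex form.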